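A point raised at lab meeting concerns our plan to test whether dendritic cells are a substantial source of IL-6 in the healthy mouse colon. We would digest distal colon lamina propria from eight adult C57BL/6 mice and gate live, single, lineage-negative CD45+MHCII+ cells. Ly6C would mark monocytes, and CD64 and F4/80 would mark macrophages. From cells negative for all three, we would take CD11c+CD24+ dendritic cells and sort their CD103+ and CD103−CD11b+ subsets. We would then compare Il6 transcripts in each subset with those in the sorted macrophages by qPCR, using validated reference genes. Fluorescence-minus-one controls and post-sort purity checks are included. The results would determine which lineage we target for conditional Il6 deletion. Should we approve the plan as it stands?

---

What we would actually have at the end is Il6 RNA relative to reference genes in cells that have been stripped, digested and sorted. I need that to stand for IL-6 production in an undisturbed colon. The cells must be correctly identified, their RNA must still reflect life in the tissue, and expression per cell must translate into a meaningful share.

Identity comes first, since the other two mean little without it. Would every macrophage be caught by CD64 or F4/80? Any that escaped and carried CD24 would land among our CD103−CD11b+ cells, and reanalysis with the same antibodies would call them pure. That is only a suspicion, as these gates are normally considered adequate.

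The rest can't be worked out from the plan and rests on experimental findings in this tissue. Healthy mouse colon has Il6-rich macrophages that carry CD11c and CD24 but neither CD64 nor F4/80. They express CD14 and lack CD26. A real dendritic cell subset in the same gate expresses both, so dumping CD14 would throw away cells we want to test. The evidence is narrow, but staining one digest for those two markers should show the split.

I expect the present gate to risk pointing us at the wrong lineage, so I won't approve it as it stands. We should add CD14 and CD26, collect the CD14+ and CD14− fractions of CD26+ dendritic cells separately, and assay the CD14+CD26− cells as macrophages. Keeping the shared digest brief and everything afterward cold will limit Il6 induction during handling. The sort counts from each mouse will then give a rough weighting of each population's contribution before we choose what to delete.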